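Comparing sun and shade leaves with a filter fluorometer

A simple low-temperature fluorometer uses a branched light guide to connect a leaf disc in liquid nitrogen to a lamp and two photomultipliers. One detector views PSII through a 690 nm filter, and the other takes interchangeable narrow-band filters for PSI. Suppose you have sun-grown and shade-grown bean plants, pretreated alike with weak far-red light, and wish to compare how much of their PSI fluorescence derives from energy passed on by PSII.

Let the leaves determine the second filter. A deep-red filter seems certain to exclude PSII, but PSII emission trails on smoothly after the PSI band has collapsed. At 760 nm it contributes roughly a tenth to a fifth of Fm, enough to inflate apparent spillover by a third or so.

Begin by measuring R = Fv/Fm at 690 nm and in 10 nm steps from 730 to 780 nm, using fresh replicate discs for every filter. Record the Fm spectrum too, allowing for filter transmission and detector sensitivity. Install the filter that gives the smallest R, usually about 750 nm, checking both leaf types.

Some PSII light passes even this filter. To find its share, γ, fit R(λ) = γR690 + (1 − γ)RI across the six long wavelengths, with γ = (a + bλ)/Fm(λ). Adjust a, b and the pure PSI ratio RI by least squares. The curve should follow the dip, and RI should lie beneath all your readings.

The spillover fraction is then (R/R690 − γ)/(1 − γ). As this correction rests on a model, also tabulate the answer for γ between 0 and 0.20.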